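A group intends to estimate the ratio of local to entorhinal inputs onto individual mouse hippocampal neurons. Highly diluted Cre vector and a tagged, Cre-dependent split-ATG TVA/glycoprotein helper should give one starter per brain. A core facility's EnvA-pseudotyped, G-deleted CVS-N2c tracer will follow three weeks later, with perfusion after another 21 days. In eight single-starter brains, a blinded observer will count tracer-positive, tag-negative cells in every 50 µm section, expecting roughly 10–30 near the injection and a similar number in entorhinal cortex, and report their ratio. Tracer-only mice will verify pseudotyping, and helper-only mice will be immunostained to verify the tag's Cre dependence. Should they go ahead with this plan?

The expected local signal is only 10–30 cells, while the helper will probably enter thousands to tens of thousands of neurons around the injection. Diluting Cre limits the intended starters but does nothing to reduce that exposed population. If just one in a thousand of 10,000 helper-bearing neurons admitted tracer without Cre, the ten extra cells would raise the local count by between a third and double.

The split-ATG design should reduce leaky translation, but it does not guarantee zero functional receptor, and rare recombined genomes can arise during vector production. Very little TVA is needed for EnvA-mediated entry, after which rabies replication makes the cell bright. Detecting the tag requires considerably more protein. A directly infected cell could thus be tracer-positive and tag-negative, exactly the definition of an input. Such cells would concentrate near the injection and, with little glycoprotein, add few entorhinal partners, biasing the ratio upward. Eight brains and blinded counting would simply reproduce that bias.

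Neither control measures this risk. Tracer-only mice address unpseudotyped particles but contain no TVA, while helper-only mice test for visible tag but never encounter the much more sensitive virus. Other concerns are smaller. Examining every section avoids sparse sampling, and double counting at section boundaries should affect both regions similarly. Loss of a starter over 21 days is possible, though the relatively low toxicity of N2c makes it less pressing.

Before committing the eight brains, the group should give about three mice helper followed by tracer, omitting only Cre and matching lots, doses, timing and counting. If these show no labelled cells, or only one or two per brain, the plan can proceed. If they show several or more, the group should lower the helper dose or use a reduced-affinity TVA until that background is small beside ten cells, since subtracting a variable background of similar size would leave individual ratios unreliable.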